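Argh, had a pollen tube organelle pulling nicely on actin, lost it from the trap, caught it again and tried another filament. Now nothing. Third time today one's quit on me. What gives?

My bet is photodamage from the trap, which builds up with each pull and recapture. In order of likelihood:

1. The laser has damaged its myosins. Use the lowest power that holds, shutter between attempts and add fresh oxygen scavenger.
2. The second filament is poor or out of reach. Return to the first and recheck your height.
3. The prep is running down. Use a fresh chamber with 1 to 2 mM MgATP plus regeneration, keeping EGTA present because calcium inhibits pollen myosin.

To tell quickly, put a fresh organelle on that second filament. If it pulls, the filament and buffer are fine. Release and recatch the quitter once in case its motors were facing away, then move on. Record from first contact, since early pulls are your best.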